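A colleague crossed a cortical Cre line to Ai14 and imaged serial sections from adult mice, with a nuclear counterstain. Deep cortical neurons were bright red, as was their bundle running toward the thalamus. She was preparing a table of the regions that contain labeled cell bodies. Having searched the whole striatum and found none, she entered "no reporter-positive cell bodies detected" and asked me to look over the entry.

The entry can stand. An empty region in a reporter cross is misleading when the claim concerns axons, because labeling that shows a dense bundle can miss thin or scattered fibers entirely. Such a claim would call for a strong Cre-dependent virus in one hemisphere and a search of both tract and target. Her table, however, lists cell bodies, which Ai14 shows well, and her bright cortical cells are the same kind of object she was seeking in the striatum. She should keep the wording and move on to the next region.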